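Dear student,

A marker earns the word "specific" only among the alternatives examined, and elsewhere it may select much more.

The mouse driver 12-kb Crx-Cre, used to remove genes from photoreceptors, also removes them from pigment epithelium and parts of the brain. That probably explains the stunting and retinal disorder that can make an essential gene's photoreceptor role look larger.

Likewise, a Rorc reporter used to count innate lymphoid cells also lights up T cells. Excluding two T cell receptor markers seems doubly safe, but both can fade together, and the count swells.

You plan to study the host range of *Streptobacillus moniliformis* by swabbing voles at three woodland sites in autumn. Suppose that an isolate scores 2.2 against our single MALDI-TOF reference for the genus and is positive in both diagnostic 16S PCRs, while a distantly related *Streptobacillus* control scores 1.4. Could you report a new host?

You would be carrying identifiers into unsurveyed territory, where others may share them. A sister species could be included as silently as the pigment epithelium, and your PCRs could err together like the receptor markers. You would then overstate the host range.

You could claim only the genus. A strain with about 89% genome identity can pass all three tests, however clearly distant controls fail. Experience elsewhere is mixed, so check your isolate. Write "*Streptobacillus* sp." and place it among type strains in a *groEL*, *recA* and *gyrB* tree. Announce the host only if it falls within the species cluster, using average nucleotide identity of 95–96% to settle any doubt.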